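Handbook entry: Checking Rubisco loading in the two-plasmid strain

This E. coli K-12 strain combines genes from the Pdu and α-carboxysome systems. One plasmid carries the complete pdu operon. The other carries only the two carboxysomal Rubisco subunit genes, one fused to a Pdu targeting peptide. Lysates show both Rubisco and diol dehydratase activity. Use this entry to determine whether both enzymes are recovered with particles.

1. Identify the shells encoded. Separate purifications matter when cells build both carboxysomes and Pdu compartments, because either procedure can miss the other population. This strain lacks carboxysome shell and scaffold genes, so it builds only Pdu compartments.
2. Take the whole culture through the usual Pdu purification, since there is no second population to recover. Lyse with B-PER II and lysozyme, clarify at 12,000 × g, pellet at 20,000 × g and wash.
3. Assay both enzymes alongside an untagged Rubisco control, which reveals background carry-over.
4. Examine the particles by electron microscopy, because broken shells can lose cargo.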